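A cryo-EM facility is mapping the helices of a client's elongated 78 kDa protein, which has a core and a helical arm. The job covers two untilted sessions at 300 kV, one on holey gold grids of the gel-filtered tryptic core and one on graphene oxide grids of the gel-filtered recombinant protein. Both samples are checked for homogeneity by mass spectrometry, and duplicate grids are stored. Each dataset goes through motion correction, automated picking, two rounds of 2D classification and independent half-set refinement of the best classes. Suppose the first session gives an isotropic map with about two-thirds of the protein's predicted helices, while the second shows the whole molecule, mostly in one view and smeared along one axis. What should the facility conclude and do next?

A map lacking a third of the predicted helices could reflect a mobile arm that averaged away, damage at the air-water interface, or classification that discarded extended particles. All of these assume that the arm was in the sample. The first session imaged a tryptic core, however, and gel filtration would probably have removed any released fragments. The simplest reading is a good map of a truncated protein, perhaps around 50 kDa. Homogeneity by mass spectrometry does not argue against this, since a cleanly cut fragment is also homogeneous.

The second map supports that reading. The whole molecule appears when the undigested protein is used, so a badly mistaken helix prediction is unlikely. It would be tempting to credit graphene oxide with protecting the arm, but sample and support changed together, and these sessions cannot demonstrate such an effect.

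The smearing is a separate matter. Arm motion would mainly blur the arm relative to the core, and uncorrected drift would not explain a dominant view. An elongated molecule lying flat on the support explains both the view and the directional blur. Picking and classification may have worsened the bias by losing faint end-on particles, although reprocessing alone is unlikely to supply enough missing views. Agreement between half-sets offers little reassurance because both share the same angular gap, leaving a real risk of misplacing helices in stretched density.

The facility should report a probably complete map of the tryptic core and a provisional full-length map limited by preferred orientation. It should compare the core's already measured mass with the mapped region, since a substantial excess would reopen the possibility of disorder. The next session should use the stored graphene oxide duplicate at about 30 to 40 degrees of tilt, with the arm's helices assigned only once the combined full-length data resolve them.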